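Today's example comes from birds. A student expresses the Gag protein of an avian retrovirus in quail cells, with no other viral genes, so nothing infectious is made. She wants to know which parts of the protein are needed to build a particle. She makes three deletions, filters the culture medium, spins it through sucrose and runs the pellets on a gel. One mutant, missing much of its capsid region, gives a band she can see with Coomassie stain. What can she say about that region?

The usual move is to read the band as particles and call the region dispensable. But filtering and spinning only select material that is small enough to pass and heavy enough to sediment. A Gag that builds no recognizable particles can still give a thick band, probably because aggregates leave on scraps of membrane. To know that particles exist, she needs electron microscopy.

First, she runs full-length Gag and empty vector beside her mutants in these same quail cells, since results from other expression systems may not transfer.

Second, she measures pellets and lysates with one detection method and calculates 100 × (mutant pellet/lysate) / (full-length pellet/lysate). She calls this release of pelletable Gag.

Third, and this is the deciding step, she fixes the cells at harvest, around 48 hours after transfection, for thin sections. She includes the healthy-looking mutant, and searches the plasma membrane, cytoplasm and extracellular space in independent transfections. Full-length Gag should show dense spheres roughly 100 nm across.

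Fourth, she reads gel and images together. A band with round buds and free particles supports assembly. A band with only broad, dense membrane patches suggests defective assembly. Little or no band suggests a scission defect if particles are tethered, or a targeting defect if they are inside the cell. Expression with neither band nor structures suggests early failure.

Fifth, if the readouts disagree, she images the pellet, because sections can miss rare or irregular particles. Protease protection won't rescue her, since vesicles also protect their contents.

If she finds only aberrant structures, the region is needed for recognizable particles under her conditions, though the deletion might simply misfold the protein. How often does the gel mislead? We don't know. The evidence is narrow and comes from HIV-1 Gag, so her own images must answer for the avian protein.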